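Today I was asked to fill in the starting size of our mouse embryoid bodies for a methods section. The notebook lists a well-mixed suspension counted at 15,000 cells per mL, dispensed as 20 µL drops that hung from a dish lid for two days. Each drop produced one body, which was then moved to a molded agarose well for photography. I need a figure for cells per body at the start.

The molded agarose makes me pause. When loose cells settle in such wells, walls scarred by mold removal can strand a sizable share, and the seeded figure then overstates what aggregated. But these cells came together in hanging drops, with no gel wall to pass. They met the agarose only as finished bodies, so it cannot have affected their starting number.

The usual arithmetic stands: 15,000 cells per mL times 0.020 mL gives 300. I will write that each body was formed from a nominal 300 cells in a hanging drop.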